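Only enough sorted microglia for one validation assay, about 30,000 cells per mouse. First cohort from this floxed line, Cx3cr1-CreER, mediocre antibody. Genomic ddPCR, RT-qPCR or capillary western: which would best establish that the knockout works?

I'd use RT-qPCR, because it shows whether the intact message is gone. Genomic ddPCR measures only recombination, and a mediocre antibody is unlikely to give a convincing western from so few cells.

1. Sort straight into lysis buffer, extract with a micro kit and DNase, and reverse transcribe everything.
2. Place one primer inside the floxed exon, since transcripts lacking it can persist. Include a downstream amplicon and two reference genes, testing everything on spare brain cDNA first.
3. Compare at least three knockouts with tamoxifen-treated Cre-negative littermates, two to four weeks after dosing. Add untreated Cre-positive mice if possible, because Cx3cr1-CreER can leak. Unless the line has already been checked against wild types, include a few, since a floxed allele occasionally lowers expression even without Cre.

Around 90% loss is convincing, provided the deletion shifts the frame or removes an essential domain. Choose ddPCR instead if the gene is barely expressed.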